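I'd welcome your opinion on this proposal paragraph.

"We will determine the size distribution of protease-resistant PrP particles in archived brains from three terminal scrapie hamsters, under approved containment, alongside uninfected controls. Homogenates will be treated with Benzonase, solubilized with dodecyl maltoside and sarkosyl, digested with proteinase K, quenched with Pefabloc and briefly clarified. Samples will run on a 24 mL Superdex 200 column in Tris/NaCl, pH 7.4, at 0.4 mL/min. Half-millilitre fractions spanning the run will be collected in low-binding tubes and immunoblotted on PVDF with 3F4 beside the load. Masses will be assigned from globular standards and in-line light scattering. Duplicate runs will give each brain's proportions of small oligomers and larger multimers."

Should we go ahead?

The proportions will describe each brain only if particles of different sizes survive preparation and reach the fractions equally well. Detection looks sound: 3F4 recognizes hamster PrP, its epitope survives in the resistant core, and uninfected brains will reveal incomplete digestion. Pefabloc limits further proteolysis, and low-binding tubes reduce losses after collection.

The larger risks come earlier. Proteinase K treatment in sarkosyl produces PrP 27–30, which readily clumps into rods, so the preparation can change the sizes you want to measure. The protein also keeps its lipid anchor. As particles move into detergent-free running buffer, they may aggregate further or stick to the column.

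Changes during preparation can be handled by limiting the claim to the digested, clarified extract. Sticking is more serious, because what happens if a stuck particle comes off again? The sample's micelles travel behind large particles and could release them in passing. Multimers would then emerge late and be called small oligomers, even with good recovery. Light scattering could seem to agree, since abundant micelles may dominate the signal there.

This behaviour may vary between laboratories and preparations, so check yours before assigning sizes. I would revise the paragraph to run both the load and the late fractions on detergent-containing velocity gradients beside monomer and size standards. True small oligomers should stay near the top. Label column fractions by elution volume only, and rely on sedimentation where the methods disagree.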